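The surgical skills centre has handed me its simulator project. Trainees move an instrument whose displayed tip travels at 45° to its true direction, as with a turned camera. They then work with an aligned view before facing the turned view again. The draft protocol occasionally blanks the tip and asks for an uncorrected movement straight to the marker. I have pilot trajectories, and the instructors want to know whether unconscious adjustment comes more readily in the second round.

Those blanked trials are the weak point. A trainee who has worked out where to aim will use that knowledge almost immediately in round two, and may not fully set it aside on command. With a retained fraction λ, I would measure Δprobe ≈ Δimplicit + λ × Δaim. An extra 30° of early aiming with a tenth retained would add 3°, enough to disguise a real decline. Keeping the schedules identical would not help.

So I need a measure without switching. Trainees will state their aim before every movement while always trying to hit, and I will subtract that aim from movement angle. Reporting can encourage aiming, so both rounds get the same procedure.

Leakage has only been inferred, and tasks differ, so I also want a clamped version as a check. There the tip travels 15° off target regardless of the hand, for 80–100 four-target cycles. I will explain this and ask trainees to ignore it and move straight. Their reaction times should stay flat, they should deny re-aiming, and their aftereffects should approach late learning.

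Every round ends with ten no-feedback cycles straight at the marker, after equal pauses, because about a quarter of adaptation fades in a minute.

Leftover adaptation would also imitate savings. Rotation washout gets at least as many aligned cycles as learning cycles. The clamp gets reversed until median hand angle stays within 5° for six cycles, followed by at least thirty aligned cycles. One-minute breaks will expose any rebound.

That feedback can itself cut later adaptation by a few degrees. I therefore need first-time controls with matched aligned practice before blaming a decline on prior exposure.

I will specify cycles 3–7 and the last ten beforehand, test two-sided, and compare full curves by cluster permutation. I will distrust any early gain that tracks aiming and vanishes as performance converges.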